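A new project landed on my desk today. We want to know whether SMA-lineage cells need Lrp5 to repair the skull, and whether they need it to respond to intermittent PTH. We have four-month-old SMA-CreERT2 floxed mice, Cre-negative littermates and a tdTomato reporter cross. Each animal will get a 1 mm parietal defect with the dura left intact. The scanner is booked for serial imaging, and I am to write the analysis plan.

My first question is how much of the repair this driver can touch. I expect roughly 60% of new bone on the dural surface, 30% at the leading edge and 10% on the outer surface. SMA-CreERT2 largely misses the dural cells.

Overall fractional loss is the sum of each site's share times its fractional loss. Halving both targeted sites gives 0.3 × 0.5 + 0.1 × 0.5 = 20%. If old bone fills 70% of the measured volume, I would see just 6%. Restricting measurement to the hole would throw away surface bone. So I must measure the sites separately.

1. I'll map recombination in injured reporters given exactly the deletion tamoxifen schedule.
2. I'll declare new bone area at the labeled sites primary in advance, with the poorly labeled site as an internal comparison.
3. Both genotypes will get tamoxifen, then PTH or vehicle. I'll harvest around five weeks, when these slow-healing holes should still be open.
4. Keeping both surfaces intact, I'll decalcify, section sagittally through the center and stain with H&E. I'll include a fixed 0.5 mm flank, extended if pilot sections show bone farther out.
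5. I'll distinguish new bone by cement line, staining and collagen alignment, since density thresholds do this poorly. I'll trace it above the old outer cortex, beyond the cut edge and beneath the old inner cortex, then average each area per mouse.
6. Within each site, I'll compare genotypes and test the genotype-by-treatment interaction for PTH response. Total new bone and serial microCT will be secondary.

Losses should follow the reporter map. Unchanged dural bone won't tell me whether those cells need Lrp5. A broad osteoblast driver such as Col1a1(2.3)-CreERT2 could provide a positive control. The evidence for these shares is limited, so I'll check them in our controls. More mice or microCT divided by site might also reveal an effect.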